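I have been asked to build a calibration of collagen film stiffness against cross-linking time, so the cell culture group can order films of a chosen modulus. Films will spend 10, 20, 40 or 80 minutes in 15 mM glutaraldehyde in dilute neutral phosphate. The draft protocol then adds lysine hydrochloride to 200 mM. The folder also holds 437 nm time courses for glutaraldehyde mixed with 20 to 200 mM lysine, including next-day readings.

My time axis depends on when cross-linking really stops. A sluggish quench would add unrecorded exposure, distorting the shortest treatments most. That makes me question 200 mM, which also supplies 200 mM chloride. Salt can slow the reaction enough to outweigh the extra amine.

Before making films, I will baseline-correct those curves and compute X(t) = A(t)/A∞, using the next-day plateau of the high doses as one common A∞. I will rank doses by X over the first 30 minutes, since matching plateaus say nothing about speed. Then I will run fresh replicates at matched pH: 50 mM, 200 mM, and 50 mM supplemented with 150 mM NaCl. A lag in the supplemented tubes would point to salt.

I expect the best dose to lie near 50 mM, but that figure is thinly supported, and diffusion into films could shift it. I will fix the quench and wash schedule, then confirm that the modulus holds steady. These films will carry cells and color is only a proxy, so I also need a direct aldehyde assay. Then I can calibrate.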